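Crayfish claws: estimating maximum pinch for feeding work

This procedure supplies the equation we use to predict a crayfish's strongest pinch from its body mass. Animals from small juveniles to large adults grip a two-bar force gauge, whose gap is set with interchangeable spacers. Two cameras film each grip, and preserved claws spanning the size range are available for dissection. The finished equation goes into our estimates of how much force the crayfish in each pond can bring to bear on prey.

A juvenile opens its claw further than an adult on the same gauge, but that alone does not show which is disadvantaged. The strongest angle may move during growth, in which case a single correction curve can tilt the equation the wrong way.

1. Use several spacers in every size class, since one gap ties angle to mass. Extract the hinge axis, contact point and opening angle θ from the films.

2. Refer all forces to the fingertip so grip position cannot mimic a size effect. Multiply by contact out-lever over tip out-lever, measured perpendicular to the hinge axis. Divide by the cosine of the misalignment between pinch and gauge, and correct for gauge leverage.

3. Dissect a claw per class, because proportions may change. Record closer muscle volume V and out-lever Lo, and calculate fibre length L, pennation φ and effective in-lever Li as the finger rotates. Model force as F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo. Take peak stress σ and shape β from crayfish or a near relative.

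4. Give each class its own optimum, as this can decide the direction of the correction. By nonlinear least squares, fit the angle where fibres reach optimal length Lopt. Aim for at least eight crayfish within roughly 25% of the dissected animal's mass. Regress that angle on mass before considering a common value.

5. Divide each curve by its highest value to obtain f, then fit log(fingertip force/f) against log mass. This compares all animals at their own peaks.

6. Look for reduced scatter and residuals free of angle trends. Refit without sparse classes, which can create a false shift.

Evidence for a moving optimum comes from one ant species and may not carry over to claws. The model also assumes full activation, negligible passive forces and constant σ and β across sizes, and a close fit does not validate it. Where you can measure an individual's peak across gaps, use that directly.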